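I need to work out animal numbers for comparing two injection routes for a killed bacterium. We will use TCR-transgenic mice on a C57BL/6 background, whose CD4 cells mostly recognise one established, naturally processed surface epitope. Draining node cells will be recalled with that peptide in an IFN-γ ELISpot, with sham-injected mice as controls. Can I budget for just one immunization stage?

This primes with a whole organism and reads out one peptide, an arrangement that can hide real responses. The probable reason is that a diverse repertoire divides its response among many targets, leaving each with very few cells. If I were screening predictions in ordinary mice, I would budget for peptide priming followed by separate bacterial and peptide recall.

Here, however, there is hardly any diversity to divide. Most CD4 cells already carry the receptor I care about, and the epitope is known to be processed, so scarcity of specific cells won't limit the assay. One stage will do. I'll size the route groups and their shams from the usual mouse-to-mouse variation, inject the bacteria, and recall with peptide.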